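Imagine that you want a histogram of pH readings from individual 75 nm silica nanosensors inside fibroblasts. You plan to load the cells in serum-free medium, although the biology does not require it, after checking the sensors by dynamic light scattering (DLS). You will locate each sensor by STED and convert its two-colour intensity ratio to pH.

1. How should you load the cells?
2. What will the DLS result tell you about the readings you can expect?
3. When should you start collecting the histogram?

1. Load them in medium containing 10% fetal bovine serum, using a fresh dispersion at a modest dose. With silica on A549 cells, serum gives separate spots, presumably by coating and stabilising the particles. Load a serum-free dish alongside for comparison.

2. It describes only the suspension, so it cannot promise individual readings. Silica that looks fine by DLS in serum-free medium still turns up on A549 cells as micrometre-sized clumps. If your sensors did that, saturated pixels would corrupt the ratios, dimmer excitation would hide lone sensors, and watershed could not separate the merged signals.

3. Start after you have inspected loaded cells, as fibroblasts and the sensors' surface chemistry might shift the outcome. Image both dishes, at the planned dose and loading time, with one set of low-power confocal settings. If the serum dish has clumps, a reduced dose is worth trying, though it may not clear them. When its spots are discrete and unsaturated, collect the ratios and label the histogram as pH per object after loading in serum.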